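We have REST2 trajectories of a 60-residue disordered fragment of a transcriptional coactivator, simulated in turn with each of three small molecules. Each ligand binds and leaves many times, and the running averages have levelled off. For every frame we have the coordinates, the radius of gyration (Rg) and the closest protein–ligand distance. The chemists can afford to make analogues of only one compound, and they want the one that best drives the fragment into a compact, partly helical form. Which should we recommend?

The usual approach ranks compounds by the Rg gap between bound and unbound frames, which assumes that unbound frames represent the ligand-free (apo) protein. To see the flaw, add and subtract the true apo mean:

Rg(bound) − Rg(unbound) = [Rg(bound) − Rg(apo)] − [Rg(unbound) − Rg(apo)].

Only the first bracket is the effect of binding. The second should vanish at full equilibrium in a large box. In a finite run, however, a ligand may capture compact conformations and leave a poorly sampled, extended remainder. That explanation is only proposed, but the bracket can reach about 1 Å despite apparent convergence, enough to supply the whole gap. Its size and sign may vary, so it could reorder your compounds.

Neither bracket is known without Rg(apo), which dictates the procedure.

1. Simulate the fragment alone with the same force field, box and temperature ladder, for a comparable time.
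2. In each ligand's unscaled replica, call a frame bound when any protein and ligand heavy atoms lie within about 6 Å.
3. Calculate ΔRg = Rg(bound) − Rg(apo), with blocking errors combined as √(σ²bound + σ²apo). Compare all frames with apo for the net effect at the simulated concentration.
4. Report the second bracket. If it rivals the gap, the gap is not evidence of compaction. Independent repeats can test whether it persists.
5. Since a mean can stay fixed while populations shift, also calculate helicity, Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for the apo and bound ensembles.
6. Define a compact helical state, with the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Vary both.

Recommend the compound that raises this population most over apo, provided its lead exceeds the error and survives the threshold changes. The ranking remains a prediction from one force field.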